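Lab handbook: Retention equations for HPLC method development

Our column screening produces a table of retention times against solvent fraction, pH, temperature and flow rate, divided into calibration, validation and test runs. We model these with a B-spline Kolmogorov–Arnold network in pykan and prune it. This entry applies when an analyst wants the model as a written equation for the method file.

Most people fix the seed and convert once. However, choosing a function for each edge can apparently magnify rounding differences, so identical reruns may give good or useless equations while the network's score stays put.

1. Pass all calibration runs through the network just before converting, because pykan uses its latest cached activations. Afterwards, refit constants jointly for about 200 steps without the sparsity penalty.
2. Run about ten seeds. Repeat at least three, including the worst and your candidate, about six times, in shared and fresh processes. One stable seed cannot vouch for another.
3. Confirm that the networks reproduce, which isolates conversion. Save every equation, since rerunning may not recover it.
4. Calculate validation fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from equation predictions e and network predictions n. Reject values below roughly 0.5. This provisional cutoff catches only catastrophes, so record accuracy and length too.
5. Choose before testing, to avoid bias. File coefficients, seed and test score, with median, range and failures separately within and between seeds.

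Training with Chebyshev edges avoids conversion altogether.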